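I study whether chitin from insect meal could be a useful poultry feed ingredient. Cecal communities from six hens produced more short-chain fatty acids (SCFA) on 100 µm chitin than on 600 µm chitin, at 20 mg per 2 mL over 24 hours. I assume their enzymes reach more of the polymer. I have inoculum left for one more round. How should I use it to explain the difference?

Spend it on glucose-fed cultures containing inert beads of your two sizes. Particles that supply no nutrients can still nudge SCFA upward, and finer ones nudge it further. More chitin comparisons would leave this tangled with enzyme access.

1. Weigh washed 100 and 600 µm glass beads at 0, 20, 150 and 500 mg per tube.
2. Add 2 mL of medium with 5% glucose, including to the tubes without beads. Carbon is essential for seeing a response, and this much sugar need not swamp it.
3. Rerun both chitin fractions and a chitin-free control in 0.05% glucose.
4. Inoculate at 1% from each hen's overnight culture, and incubate everything anaerobically for 24 hours at your original temperature.
5. Fit SCFA ~ bead size + bead mass + (1 | hen).

Set the fine bead advantage beside the fine chitin advantage at similar surface area, treating it as a rough guide to the physical share. Glass may leach alkali, so also read the pH in sterile and inoculated tubes. The mechanism is unproven and results differ among groups, so treat this round as a test of whether hen communities respond at all.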